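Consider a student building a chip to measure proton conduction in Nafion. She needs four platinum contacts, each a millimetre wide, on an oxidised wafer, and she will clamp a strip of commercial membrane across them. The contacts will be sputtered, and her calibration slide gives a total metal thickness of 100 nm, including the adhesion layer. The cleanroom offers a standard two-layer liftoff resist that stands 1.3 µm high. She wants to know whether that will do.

A film's final thickness tells you how much resist it needs only once you know how the film arrives. Nafion spun from a dilute dispersion may finish at 100 nm, yet begin as some 30 µm of liquid. That can drown a shallow pattern and dry into one sheet, which is why we would start with 15–20 µm resist to lift it off.

Now look at what our student is patterning. Her platinum is sputtered, so there is no solvent and no drying stage. Her Nafion is a solid strip that never meets the resist. She can therefore compare 1.3 µm directly with 100 nm, and a factor of thirteen is ample.

She should use the standard process. She develops the two layers to leave an undercut, clears any residue, sputters the metal, soaks the wafer in remover, and rinses and dries it. Because sputtering can coat sidewalls, she inspects the edges for fences. Finally, she checks that neighbouring contacts are electrically isolated and clamps on her membrane.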